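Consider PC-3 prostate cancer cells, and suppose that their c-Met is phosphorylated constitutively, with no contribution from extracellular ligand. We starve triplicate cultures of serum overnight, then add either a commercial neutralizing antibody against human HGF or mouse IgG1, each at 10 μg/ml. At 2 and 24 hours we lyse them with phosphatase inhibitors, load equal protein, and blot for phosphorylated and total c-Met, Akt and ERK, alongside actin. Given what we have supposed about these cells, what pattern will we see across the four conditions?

Let's start with what the bands measure: the balance of phosphorylation and dephosphorylation at the moment of lysis. Our antibody can shift that balance by intercepting HGF outside the cell. We have supposed that extracellular ligand contributes nothing, so there is no input for it to remove.

We might worry that the antibody fails to neutralize under these conditions, since an inactive antibody would also give matching lanes. But that could only hide something if the cells depended on secreted HGF, which our premise excludes. Besides, 10 μg/ml is roughly 67 nM, around a thousandfold molar excess over even a few ng/ml of HGF. If we later wanted to prove ligand independence from this result, we would show that the antibody blocks added HGF in responsive cells, but the prediction doesn't need that.

Could something else hold the downstream signals steady? PC-3 cells lack PTEN, so Akt phosphorylation can stay high even with Met switched off, and ERK has other inputs too. That makes phospho-Met our most informative band, without changing the expected pattern.

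So we should see phospho-Met in all four conditions, with the same phospho-to-total ratio for anti-HGF and IgG1 at both 2 and 24 hours. Phospho-Akt should be strong and phospho-ERK at its basal level, neither reduced by anti-HGF, with total proteins and actin matching. Any drift from the extra day without serum should affect both treatments alike.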